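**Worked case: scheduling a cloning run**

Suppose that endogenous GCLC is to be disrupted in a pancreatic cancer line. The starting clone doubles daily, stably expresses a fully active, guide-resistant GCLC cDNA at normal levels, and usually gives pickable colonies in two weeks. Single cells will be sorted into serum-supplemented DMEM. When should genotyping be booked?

Deleting a biosynthetic gene can upset a timetable, because the obvious supplement may not sustain the deprived cells. Pancreatic cells lacking GCLC can die largely by apoptosis, which ferroptosis protection misses, and glutathione ethyl ester may fail to refill them. Glutathione alone can support four days of growth but hardly any colonies, whereas fresh 3 mM reduced glutathione with 100 µM β-mercaptoethanol permits slow cloning. Reports are mixed, so a true null line needs its own withdrawal and colony tests.

All of this requires that glutathione synthesis stop. Here the cDNA escapes the guide and goes on supplying the enzyme, so the edited cells are never deprived.

Use the ordinary medium and the ordinary calendar. Pick colonies at two weeks, and book genotyping for the following week, using intronic primers so that only the endogenous locus is read.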